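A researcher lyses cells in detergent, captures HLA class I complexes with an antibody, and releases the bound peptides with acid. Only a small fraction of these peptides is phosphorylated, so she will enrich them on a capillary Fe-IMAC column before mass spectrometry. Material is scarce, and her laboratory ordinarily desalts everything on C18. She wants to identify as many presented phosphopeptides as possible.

**Question 1. Which cleanup should she choose, and why?**

She should choose hydrophilic interaction chromatography (HILIC). On C18, hydrophilic peptides may wash away, whereas detergents and polymers follow the sample and suppress its signal. Restricting acetonitrile to exclude β2-microglobulin can also cost up to about a fifth of the peptides from hydrophobic alleles. HILIC's advantage is unreplicated and unmeasured for phosphopeptides, and it may shrink with clean samples or when C18 is run with trifluoroacetic acid. Dividing one sample between the methods would let her check.

**Question 2. How does she perform it?**

She spins 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) onto glass fiber in a tip at 350 × g. Her binding solvent is 90% acetonitrile containing 20 mM ammonium formate at pH 3. She passes through 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, followed by binding solvent twice.

She takes up the dried peptides, spiked with phosphopeptide standards, in 10 µL of 200 mM ammonium formate and adds 90 µL acetonitrile. After loading, she washes with 100 µL binding solvent and elutes twice with 100 µL of 50% acetonitrile/0.2% acetic acid, avoiding unbuffered formic acid because it frees retained proteins.

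**Question 3. What must happen before and afterward?**

During lysis, she adds 100 U/mL Benzonase and 2 mM MgCl₂, without EDTA, so DNA will not obstruct the capillary.

After cleanup, she inspects an aliquot for polymers, β2-microglobulin, and peptide abundance to set the enrichment input. She dries the sample, then dries it twice from methanol. To keep carboxylates off the iron, she performs two rounds of esterification in a hood with 80 µL anhydrous 3 M methanolic HCl, drying after each. Rounds last only 15 minutes because side products accumulate.

Finally, she loads Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. She searches with +14.0157 Da on Asp, Glu, and C-termini, and verifies the standards' recovery and conversion.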